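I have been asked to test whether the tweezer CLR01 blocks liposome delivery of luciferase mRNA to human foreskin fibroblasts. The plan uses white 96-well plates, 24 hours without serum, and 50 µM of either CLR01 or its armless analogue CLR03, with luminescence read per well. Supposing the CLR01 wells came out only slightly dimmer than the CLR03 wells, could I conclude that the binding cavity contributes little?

My whole baseline would be wells given a substantial dose of a second compound. If a baseline has already slipped in the direction of the treatment, the remaining gap understates the effect. Mouse geneticists meet this when deleting the cilia gene Ift88 from muscle stem cells: controls missing just one copy can already regenerate poorly, so the full knockout looks milder.

For me, the impaired control would be CLR03 wells with fewer healthy cells making luciferase. If they lost, say, 30% of their cells, a true 50% inhibition would read as 29%. I could dismiss the cavity wrongly.

There is a specific reason to fear this. In these cells and conditions, CLR03 lowers MTT viability above 16.7 µM, whereas CLR01 is tolerated at 50 µM. The evidence is slim, so I'll titrate both, count nuclei too, and accept doses that keep 90% of vehicle viability. I'll add matched pairs at 5 and 15 µM, provided they pass, and judge 50 µM CLR01 against vehicle. If inhibition appears only there, I'll report its dependence on the cavity as untested.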